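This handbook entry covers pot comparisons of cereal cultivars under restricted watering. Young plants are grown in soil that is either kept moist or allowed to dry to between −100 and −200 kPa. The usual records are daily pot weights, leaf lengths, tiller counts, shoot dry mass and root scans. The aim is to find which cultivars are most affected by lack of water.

Do not attribute stunting to lack of water until you have considered soil strength. Even loose loamy sand can harden from about 0.3 to 1 MPa with this much drying. At 0.75 MPa, expect well-watered wheat to lose roughly a tenth to a fifth of its leaf length and up to half its tillers. The screen may therefore mostly rank responses to root impedance.

1. Measure resistance in wet and dry pots with a 2 mm, 30° cone penetrometer. Calibrate resistance and matric potential against water content. Daily weights then track both stresses, which matters because big plants dry their soil earlier.

2. Compare root diameters at the same nitrate supply, because nitrate also raises mean diameter. Thickening of around 10–20% suggests impedance, whereas water stress alone usually leaves roots unchanged or thinner.

3. Fit T = a + bS + cR, where T is final daily transpiration, S is shoot dry mass and R is root length density. Then add watering treatment. If size explains most of the variance and treatment adds little, water supply was probably secondary. This is only supporting evidence, since treatment also alters size.

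4. Impose impedance without drying, because this separates the causes most clearly. Stand sand columns in nutrient solution with the water table 30 cm below the surface. Grow the same cultivars under about 17 kg on a 14 cm disc (roughly 0.75 MPa) or under foam dummies (0.2 MPa).

5. Compare stressed-to-control ratios and rankings between pots and columns, since absolute biomass can differ tenfold. Agreement supports impedance.

6. If these checks are missing, report sensitivity to moderate soil drying, quite possibly through hardening. Say that sensitivity to water shortage has not been shown.

Support for this reading is indirect and limited to young wheat in one soil, and cultivar agreement extends only to leaf length. Water shortage may dominate with severe drying, sparse roots or vermiculite.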